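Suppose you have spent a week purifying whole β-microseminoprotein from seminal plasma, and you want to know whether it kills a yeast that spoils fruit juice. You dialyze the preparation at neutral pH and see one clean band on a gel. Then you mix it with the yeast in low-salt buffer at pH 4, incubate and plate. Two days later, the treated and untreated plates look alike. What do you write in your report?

You can't write "inactive" yet. Calcium binds this protein and blocks killing, and neither neutral dialysis nor an acidic, calcium-free buffer can be trusted to clear it. Premix the protein with an equal molar amount of EDTA and repeat the assay beside EDTA alone, because the chelator may harm yeast too. Divide the mixture's colony count by the EDTA-only count and subtract from one to get the fraction killed. Your juice yeast might truly be insensitive, so run the same pair on Candida albicans to check that the preparation works.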